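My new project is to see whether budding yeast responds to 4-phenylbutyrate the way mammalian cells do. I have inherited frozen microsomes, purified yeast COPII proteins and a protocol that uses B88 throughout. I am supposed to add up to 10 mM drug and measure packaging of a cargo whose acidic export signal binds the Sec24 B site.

B88 would give me about 160 mM acetate, which could compete with both signal and drug for the B-site arginines and make yeast look insensitive. I will replace its potassium and magnesium acetates with the chlorides, keeping the sorbitol and pH. The final microsome wash and coat stocks need the same change, and NaCl will balance the sodium drug. I must first confirm that these microsomes bud in chloride. Since the size of the interference is unknown, I will compare both anions at equal ionic strength, with and without drug.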